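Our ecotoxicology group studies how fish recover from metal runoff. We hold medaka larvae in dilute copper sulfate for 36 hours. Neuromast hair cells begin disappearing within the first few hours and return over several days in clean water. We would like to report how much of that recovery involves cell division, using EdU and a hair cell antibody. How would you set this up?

Make EdU during the copper exposure your default. Your fish start losing hair cells more than a day before reaching clean water, and in zebrafish, precursor division peaks about 12 to 21 hours after acute injury. If medaka are similar, labeling only in clean water could miss much of the DNA synthesis and make recovery seem independent of division.

That concern comes from limited observations with gentamicin in zebrafish, so pilot three windows: during copper, after copper, and across both. Give each an unexposed control with identical EdU timing. Try 500 µM EdU, checking that the larvae tolerate it with copper. Move the first group into plain water at washout, and fix all groups at the same age once hair cells have returned.

Count cells carrying both EdU and your marker in corresponding neuromasts, and average by larva. Also fix some fish at washout, so that final counts minus their mean give you net replacement. Adopt a window that captures the excess labeling over controls. If hair cells return without that excess, question the window first.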